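# Anesthetizing and breeding adult dbh mutant zebrafish

When fin clipping adult zebrafish, people usually give every fish 0.16 mg/ml tricaine and expect a normally developing mutant to tolerate it like its siblings. Adults homozygous for a dopamine β-hydroxylase mutation (dbh−/−), however, often die after this dose and survive 0.08 mg/ml, although the evidence is anecdotal. The cause isn't known, and these doses only approximately bracket what the fish tolerate.

Homozygotes reach adulthood at the Mendelian frequency, roughly a quarter of a heterozygous incross, so plan for them in an ungenotyped tank. Anecdotally, they also sometimes die during or shortly after mating.

The anesthesia problem is known in adult homozygotes of one allele on the TLAB background during fin clipping. Safety isn't established for larvae, heterozygotes, other alleles or backgrounds, intermediate doses, longer procedures or other anesthetics. The standard dose remains appropriate for ordinary wild-type stocks.

## What to do

1. Use 0.08 mg/ml tricaine by default for known dbh−/− adults. Keep exposure brief and handling gentle, which is sensible whatever the cause. The dose is working if fish are unresponsive during clipping, then recover and survive.

2. Make your next scheduled genotyping a check of whether the half dose suits mixed groups, since its adequacy for siblings isn't established. Use 0.08 mg/ml from the first fish, and confirm adequate anesthesia before each cut. Record anesthetic depth, exposure time, recovery and deaths before genotypes are known, then compare by genotype.

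3. If that check goes well, try the half dose first for any ungenotyped group that may contain homozygotes.

4. Record deaths by genotype during and shortly after your routine matings. If homozygotes die more often than their siblings, first try maintaining the line through heterozygotes, and keep spares and minimize handling when you must breed homozygotes. The benefit of these measures isn't established.

## The decision

If the half dose gives adequate anesthesia and homozygotes survive, keep it. If anesthesia is too light or deaths cluster in homozygotes, stop and review the anesthetic and handling with your veterinarian before clipping more fish.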